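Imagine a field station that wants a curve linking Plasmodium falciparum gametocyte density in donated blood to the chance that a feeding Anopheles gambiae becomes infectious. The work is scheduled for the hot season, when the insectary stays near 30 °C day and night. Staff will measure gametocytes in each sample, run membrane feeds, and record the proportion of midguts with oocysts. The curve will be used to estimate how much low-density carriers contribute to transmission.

**1. What could the planned curve get wrong?**

It predicts oocyst infection, whereas transmission requires salivary gland sporozoites. The two nearly coincide at moderate temperatures. But in one laboratory combination of these species, continuous 30 °C leaves only about one oocyst-positive survivor in seven with gland sporozoites. A similar loss here would make the curve about seven times too high.

**2. Would that error cancel when carriers are compared?**

It would cancel in relative contributions only if the fraction converting were the same at every density. Gametocyte density affects oocyst load, and conversion could differ with load. Field parasites may also behave differently, so the laboratory fraction cannot be borrowed.

**3. What should the station do?**

Staff should dissect about 50 midguts per density band shortly before oocysts burst, then about 50 mosquitoes for sporozoites around each of days 12 and 15. They should sample more where infection is rare, and later if prevalence keeps increasing. Plateau gland prevalence divided by oocyst prevalence estimates each band's conversion. They should build the transmission curve from the plateau gland results.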